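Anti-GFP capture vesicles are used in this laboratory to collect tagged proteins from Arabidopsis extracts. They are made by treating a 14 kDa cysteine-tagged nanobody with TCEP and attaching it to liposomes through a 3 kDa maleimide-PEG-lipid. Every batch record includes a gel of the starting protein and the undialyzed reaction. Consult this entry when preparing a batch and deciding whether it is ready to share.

1. Reduce with 200-fold TCEP for 5 minutes at room temperature or 15 on ice, then desalt promptly. Fifteen minutes at room temperature can open the buried disulfide too.
2. Use 4 mol% each of maleimide-PEG-lipid and methoxy-PEG-lipid, because 8% maleimide encourages extra attachments.
3. Calculate anchors as (band mass − 14) / 3, because complete coupling can conceal triple anchoring. Aim for mostly 17 kDa product, with little at 23 or 14 kDa.
4. Include a harshly reduced comparison for each new nanobody, since stability varies and gel counts are only estimates.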